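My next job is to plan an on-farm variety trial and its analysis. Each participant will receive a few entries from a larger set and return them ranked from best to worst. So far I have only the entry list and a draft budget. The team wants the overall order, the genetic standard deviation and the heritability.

I need to ask how large genetic standard deviation could be relative to residual. Below twofold, I'll budget about 30 farms per entry; around twofold or higher, possibly more than 100. Budgeting just to get the order right could mislead us. With too few farms, extreme entries almost never change places, their estimated means become hugely uncertain, and inverse-variance weighting sidelines them, pulling genetic spread downward. These numbers rest on a few simulated designs, so before committing I'll generate rankings for ours across generous spreads and see whether both analysis stages recover the truth.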